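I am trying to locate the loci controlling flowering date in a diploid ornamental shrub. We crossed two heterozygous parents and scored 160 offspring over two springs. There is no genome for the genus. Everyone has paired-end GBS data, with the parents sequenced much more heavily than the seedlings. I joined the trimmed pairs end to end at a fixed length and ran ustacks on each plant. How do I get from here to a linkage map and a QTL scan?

Your map depends most on how you turn those loci into a reference. Passing them to cstacks can silently remove most shared tags, and deep libraries such as your parents' are at particular risk. You could end up with sparse linkage groups and missed QTL. I would proceed as follows.

First, put the consensus sequences from all plants into a single FASTQ with a fixed high quality score. Give each a unique header that identifies its plant.

Second, feed that file back to ustacks with `-m 1`, as every entry is an assembled locus and needs no further depth support. With heterozygous parents, begin at `-M 2 -N 4`. Keep clusters represented in half the plants or more, counting individuals rather than entries.

Third, blast the retained tags against one another with blastn, and save just one from every set matching at 98% or better. Do not skip this. Your map relies on heterozygous sites, and when both alleles sit in the reference, reads sort between them and the segregating SNP is never called. At this presence cutoff, the omission could cost around half your markers.

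Fourth, map each plant's trimmed reads with Bowtie 2 and genotype with GATK. Treat calls below roughly eight reads as missing, and drop SNPs flanking the junction between mates, since indels generate false ones there.

Before mapping, test the reference, because experience with this route is confined to a few plant datasets and older Stacks releases. It should contain nearly every shared tag from a comparable cstacks run, and shared tags should rise and then flatten as you subsample more reads. Getting fewer SNPs after relaxing presence suggests that allelic copies remain. Try nearby mismatch and identity settings, tightening them if tags show too many heterozygotes or internally conflicting genotypes. Screen for repeats if your digest was not methylation-sensitive.

Then check segregation against the parents, build the map with software for outbred full-sib families, and scan flowering date using permutation-based significance thresholds.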